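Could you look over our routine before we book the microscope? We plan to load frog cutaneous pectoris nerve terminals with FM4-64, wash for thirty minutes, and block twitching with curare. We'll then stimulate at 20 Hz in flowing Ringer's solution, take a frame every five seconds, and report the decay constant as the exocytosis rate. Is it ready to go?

There is one assumption I would test first, which is that fluorescence marks only the thing you originally labelled. A stable fluorophore shines wherever it ends up, so its presence can exaggerate the extent of its source. Botanists see this when a red reporter protein made in one root cell leaks into others, which then appear to express the gene.

Your version would involve a label that stays too long. Dye still attached when a fused vesicle is recovered would be counted as though that vesicle had never released. If a third stayed each time, you would report roughly two-thirds of the real rate. This can happen in hippocampal cultures, although laboratories don't all agree, and I can only suspect it in frog muscle.

Your decay constant reports exocytosis only if the dye is gone before the membrane is recovered. Neither the long wash nor moving Ringer's ensures that. Add a β-cyclodextrin scavenger such as Captisol, trying 1 mM first, and leave it running through stimulation. Use the first session to compare FM4-64 alone, FM4-64 with scavenger, and the less tenacious FM2-10 with scavenger. Go ahead when the last two match.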